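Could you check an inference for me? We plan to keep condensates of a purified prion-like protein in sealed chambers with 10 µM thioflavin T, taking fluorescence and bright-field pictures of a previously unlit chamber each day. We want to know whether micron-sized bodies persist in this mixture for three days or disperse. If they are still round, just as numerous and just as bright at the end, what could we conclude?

Cumulative light damage would be most people's worry, but you image each chamber only once. Your inference does resemble a risky one, in which a steady outward appearance is taken to mean a steady molecular state. Condensates can keep their shape and apparent brightness while the sample forms amyloid, for reasons nobody has established. Someone timing that conversion could miss it in pictures, and would need a bulk fluorescence half-time backed by electron microscopy.

That mistake, however, requires a claim about the protein's structure. You ask only whether visible bodies remain, which the pictures show directly. Fibrils may well form, but a body that you can see in bright field is there whether or not they do.

You could conclude that round, micron-sized bodies persist for three days in this mixture. Go ahead with the daily imaging, keep the settings fixed, and report their number and diameter from several fields in each chamber.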